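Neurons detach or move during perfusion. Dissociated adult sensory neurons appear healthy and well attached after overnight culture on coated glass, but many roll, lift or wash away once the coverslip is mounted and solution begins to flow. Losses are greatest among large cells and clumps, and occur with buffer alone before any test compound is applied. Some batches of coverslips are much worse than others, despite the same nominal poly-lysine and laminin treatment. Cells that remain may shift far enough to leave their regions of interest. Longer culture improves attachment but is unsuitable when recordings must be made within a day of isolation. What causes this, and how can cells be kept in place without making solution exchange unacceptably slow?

The likeliest cause is inconsistent coating, exposed by shear from the flow. After one night, neurons have few anchoring neurites, and large cells and clumps catch the most drag. The batch differences point to the glass or its treatment.

Clean coverslips in 1 M HCl for several hours or overnight, then rinse thoroughly in water and ethanol, or plasma clean them. Coat with 0.1 mg/mL high molecular weight poly-D-lysine for at least an hour, rinse three times, and add 10 to 20 µg/mL laminin for two hours at 37°C. Thaw laminin on ice and never let the coated surface dry. Remove myelin and debris through a 15% BSA cushion, wash out the enzymes well, and plate a well dispersed suspension in a 30 to 50 µL drop. Allow one to two hours in a humid incubator before gently adding medium.

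Next, soften the flow. Start at about 1 mL/min, direct the inlet at the chamber wall, and use gravity feed or a pulse damper with a bubble trap. Keep exchange fast by shrinking the bath to 100 to 200 µL and placing the manifold close to it, then time the exchange with dye. Keep the suction steady and the coverslip wet during mounting, because a passing meniscus strips cells very effectively. Use buffer containing calcium and magnesium throughout.

To separate the causes, perfuse good and bad coverslip batches plated from one preparation, ramping up the flow under brightfield. Losses that follow the batch implicate the surface, while losses near the inlet or at valve switches implicate the plumbing. If everything moves together, the coverslip needs clamping.

If cells still lift, try Cell-Tak, polyethyleneimine or a thin Matrigel coat, or plate in glass-bottomed dishes to avoid mounting altogether. Perfuse for a few minutes before drawing regions of interest, and correct small shifts by registration or cell tracking. Record the losses, since losing large neurons biases your responder percentages.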